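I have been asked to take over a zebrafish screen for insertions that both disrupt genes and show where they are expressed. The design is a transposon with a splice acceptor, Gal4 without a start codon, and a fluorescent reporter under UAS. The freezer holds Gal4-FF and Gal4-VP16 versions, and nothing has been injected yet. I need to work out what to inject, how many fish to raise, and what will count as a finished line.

The activator is the decision that could cost me the whole screen. My instinct is Gal4-FF, because too much Gal4-VP16 is toxic. But my Gal4 will be made only at endogenous levels, with a piece of another protein attached. A weakened activator probably drops below detection that way, and a small screen can come up empty. Meanwhile, obvious toxicity has not appeared with Gal4-VP16 fusions. I will default to Gal4-VP16.

That preference rests on one backbone, so I want to see it myself. I will inject about 25 pg of each plasmid, with and without 25 pg of transposase mRNA, and image on day three without changing settings. I need darkness without transposase. With it, I need fluorescent cells in nearly every embryo and bright or widespread signal in 20–30%. A dim vector gets redesigned before it gets tanks.

Next I will raise the brightest 20–30%, budgeting about seven founders per line and revising that after the first crosses. If N founders give nothing, my 95% upper limit is about 3/N lines per founder. I should not assume that more fish will fix it.

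I will cross founders straight to a UAS tester of another color. Both colors together mean a gene trap, while the vector's color alone means an enhancer trap. Those could be two-fifths of my candidates or more.

For each keeper, I need inverse PCR or 5′ RACE, and confirmation of an in-frame fusion that segregates with fluorescence. I must also measure wild-type transcript in homozygotes, since anything from almost none to roughly a third may remain. Fading lines go back to the tester, because the reporter can be silenced while Gal4 still works.

I will probably miss proteins with signal peptides. A 2A peptide might recover them, but that is untested and could cost me the apparent preference for insertions early in genes.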